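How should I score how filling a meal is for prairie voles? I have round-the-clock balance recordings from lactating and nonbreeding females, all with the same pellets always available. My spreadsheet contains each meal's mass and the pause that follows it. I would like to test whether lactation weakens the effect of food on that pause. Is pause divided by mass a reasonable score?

Best answer: Regress the pause on estimated gut contents instead. Your score overlooks food remaining from earlier meals and blends baseline waiting with delay per gram.

Begin at zero after a long break. For each meal, calculate leftover = max(0, √last fullness − k × preceding pause/2)², then fullness = leftover + mass. Use one emptying constant, k, tuned on held-out nonbreeder pauses. Fit `pause ~ fullness * group + (1 | vole)` within each lighting phase. A shallower slope means less delay per modelled gram, though faster emptying could also produce it. The evidence is mostly from rats, so check your line against a moving average.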